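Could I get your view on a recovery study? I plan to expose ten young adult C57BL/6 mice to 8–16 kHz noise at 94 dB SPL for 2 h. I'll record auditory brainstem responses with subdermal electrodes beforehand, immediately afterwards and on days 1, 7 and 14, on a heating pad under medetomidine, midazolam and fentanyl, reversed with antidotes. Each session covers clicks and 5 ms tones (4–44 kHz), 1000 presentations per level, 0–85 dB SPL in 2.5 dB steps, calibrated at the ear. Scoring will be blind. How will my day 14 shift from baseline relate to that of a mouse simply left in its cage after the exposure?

Your day 14 shift should be essentially the same as that of a mouse left in its cage.

What I'd wonder about is whether the testing adds a second noise dose to a recovering cochlea, so let me add it up. A thousand 5 ms tones make only 5 seconds of sound per level. Energy nearly halves with each 2.5 dB step down, so a whole series equals roughly 11 seconds at 85 dB. With, say, ten frequencies, that's about two minutes per session, and the clicks add very little. Your exposure is 9 dB higher, about eight times the intensity, for two hours. Each session therefore delivers roughly 0.2% of that energy, which is too little to matter.

Anaesthesia can alter susceptibility to noise, but mainly when given during the exposure. Your sessions fall outside it, with the animals kept warm and the drugs reversed. I'd expect thresholds to rise sharply at first and largely recover by two weeks, and you can attribute any remaining shift to the noise.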